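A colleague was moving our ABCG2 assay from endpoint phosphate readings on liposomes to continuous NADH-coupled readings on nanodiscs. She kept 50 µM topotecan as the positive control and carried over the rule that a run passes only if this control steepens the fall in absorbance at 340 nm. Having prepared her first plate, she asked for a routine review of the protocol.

This rule would reject healthy preparations. Although topotecan speeds ABCG2 up in liposomes, expect a shallower slope than the drug-free one in MSP1D1 nanodiscs, whatever the detector. Empty transporters cycle quickly there, and this transported drug probably holds back their closure.

Use 50 µM estrone-3-sulfate as the stimulating control, since this smaller substrate pushes even the high nanodisc rate upward. Run it beside solvent, topotecan and a known inhibitor on one preparation. Support for the reversal is limited and lipids may contribute, so confirm the directions in a fresh reconstitution before fixing pass criteria.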